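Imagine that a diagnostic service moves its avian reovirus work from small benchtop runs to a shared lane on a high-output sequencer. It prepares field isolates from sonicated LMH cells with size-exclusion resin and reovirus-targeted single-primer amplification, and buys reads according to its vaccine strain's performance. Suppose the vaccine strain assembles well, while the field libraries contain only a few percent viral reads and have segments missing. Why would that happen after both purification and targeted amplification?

Host nucleic acid survives the resin and crowds out viral reads despite amplification. That much is known, and a larger sequencer simply reads more of the same mixture. Why it survives is less certain. These resins cannot remove anything too large to enter their beads, and the host material is probably too large, but the resin might also be overloaded.

The control misleads because a culture-adapted strain can yield far more than field isolates. The evidence for that comes from just one strain, S1133, so use your own control to check reagents and measure field yields directly.

The remedy is to deplete host rRNA before reverse transcription. Clarify 350 µL of lysate, give it two 45-minute rounds with 100 µL of 50% Capto Core 700 slurry, and extract the RNA. Combine 12 µL of RNA with 1 µL of 10 µM DNA probes against chicken ribosomal and mitochondrial RNA and 2 µL of hybridization buffer. Heat to 95 °C for 2 minutes, cool at 0.1 °C per second to 22 °C, and hold for 5 minutes.

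Next, digest 5 µL with 2 µL of RNase H in a 10 µL reaction, followed by 2.5 µL of DNase I in 40 µL. Each digestion takes 30 minutes at 37 °C. Clean up with 2.2X beads, then reverse transcribe and amplify. Resist trimming the procedure, because some of the improvement may come from the DNase or the beads.

Such lysates then usually give a viral majority, although isolates that haven't been plaque-purified can still disappoint. Remove host reads, assemble de novo, and look for ten segments adding up to about 23.5 kb. Before buying more lane space, run a depleted pilot of the field isolates, try 200× mean depth to reach 30× per segment, and order reads from what it shows.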